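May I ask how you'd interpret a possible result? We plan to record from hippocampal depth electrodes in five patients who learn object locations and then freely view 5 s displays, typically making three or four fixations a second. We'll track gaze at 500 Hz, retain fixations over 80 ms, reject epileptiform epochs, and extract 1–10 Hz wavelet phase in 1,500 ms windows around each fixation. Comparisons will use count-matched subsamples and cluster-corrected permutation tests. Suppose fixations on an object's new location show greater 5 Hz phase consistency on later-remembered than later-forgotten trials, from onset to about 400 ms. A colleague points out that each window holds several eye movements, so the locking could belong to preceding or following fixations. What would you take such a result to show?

Your colleague is right that each window holds roughly five fixations, but what matters is whether the others could produce consistent phase at this latency. Only the chosen fixation is aligned across trials. Its neighbours fall about 250–330 ms away, with timing that typically varies by something like 100 ms. That is half a 5 Hz cycle, so their phases should largely cancel. They would have to be unusually regular to dominate, and locking to the preceding fixation should then also appear well before onset, whereas your effect starts at onset.

The 1,500 ms window mainly gives the wavelet room to work, and phase is still estimated locally. Its smoothing and the arrival of the next fixation just mean that 400 ms is an approximate endpoint.

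I'd take the result to show that hippocampal theta phase is more consistently aligned to fixations on the object's new location on trials that are later remembered. It is a fixation-locked correlate of successful memory, and I'd report it as such.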